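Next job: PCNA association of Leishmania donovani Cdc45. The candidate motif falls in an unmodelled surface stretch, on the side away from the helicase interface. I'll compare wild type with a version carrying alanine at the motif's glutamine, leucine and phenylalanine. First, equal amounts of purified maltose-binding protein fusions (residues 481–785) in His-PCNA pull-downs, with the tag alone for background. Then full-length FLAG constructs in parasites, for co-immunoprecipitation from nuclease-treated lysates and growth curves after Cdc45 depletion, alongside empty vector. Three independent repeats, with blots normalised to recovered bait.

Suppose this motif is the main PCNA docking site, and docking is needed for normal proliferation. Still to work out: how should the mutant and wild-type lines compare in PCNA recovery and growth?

I'm removing the glutamine and two hydrophobic residues that normally anchor this kind of motif in PCNA, so binding should fall sharply. Could the substitutions instead misfold Cdc45 or disrupt the helicase? That would mimic a docking defect, but three alanines in a probably flexible surface stretch, away from that interface, are unlikely to do so. Comparable soluble expression would reassure me, and normalising to bait handles modest recovery differences.

Could PCNA still come down indirectly? Nuclease removes DNA bridging, although other replisome proteins might retain a little. Since this is the main docking site, I'd expect only a residual signal, and the purified proteins test direct binding separately.

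For growth, I wonder whether leftover endogenous Cdc45 could hide the defect. It might soften it, but the empty-vector line shows how effective depletion is.

I therefore expect the mutant fragment to recover much less PCNA than wild type, approaching the tag-only background, and the full-length mutant to co-precipitate much less PCNA per unit of bait. After depletion, wild-type Cdc45 should restore growth, while the mutant should rescue poorly, falling towards the empty-vector curve. It needn't match that curve, because docking can be necessary for normal proliferation without being necessary for all proliferation.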